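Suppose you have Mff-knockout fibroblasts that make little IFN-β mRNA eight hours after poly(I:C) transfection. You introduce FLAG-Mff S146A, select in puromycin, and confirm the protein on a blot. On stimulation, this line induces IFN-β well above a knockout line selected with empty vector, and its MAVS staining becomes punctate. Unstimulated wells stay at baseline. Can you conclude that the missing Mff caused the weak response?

Mff supports MAVS clustering when serine 146, an AMPK site, is unphosphorylated. That matters when you make a stable line with the wild-type protein, which can collect too much phosphate there and leave interferon low despite good expression and active fission. The evidence for that comes only from fibroblasts selected after plasmid transfection, but with such a line you would check phosphorylation and try transient expression.

Now look at which construct we used. It has alanine at position 146, and alanine has no hydroxyl group for a kinase to phosphorylate. However long we keep these cells in puromycin, that site cannot be switched off. We have no reason to rebuild the experiment.

So read it as you would any complementation. Normalize IFN-β to a reference gene, compare the add-back with the vector line across independent experiments, and use parental cells to judge how complete the recovery is. Removing Mff weakened induction and supplying it brought induction back, so the answer is yes. Just keep your claim to induction, since this mutant largely escapes regulation by AMPK.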